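Add 1% EDTP to preserve GFP during long imaging runs

In fixed mouse spinal cord that is aqueous-cleared or expanded fourfold, GFP fades visibly less with 1% EDTP (ethylenediamine-N,N,N′,N′-tetra-2-propanol, or Quadrol) than without it. Signal looks stable throughout tiled light-sheet runs lasting about a week in cleared tissue and three to four days in expanded tissue. With the usual plain index-matching solution or deionized water, regions imaged late come out dimmer than those imaged early, which could be mistaken for a biological difference. Treated cleared tissue can still look unchanged after six weeks in the dark at room temperature, although EDTP's part in that is unproven.

EDTP also brightens GFP in cleared mouse brain slices to about 1.4 times its starting level within an hour. In fixed, uncleared slices, it extends the bleaching half-life by about 30% over PBS, similar to 2.5% DABCO. Bleaching still occurs, so keep exposure low.

The mechanism is unknown. One unproven possibility is that EDTP acts through pH, rather than through a specific action of the molecule. However, it still helps in the matching solution below, which already contains the base triethanolamine.

For cleared tissue, remove lipids, then use 1% (w/w) EDTP in a matching solution of 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine by weight. Embed in 2% agarose made with that same EDTP-containing solution. Adding EDTP to an aqueous imaging bath is a sensible but unproven precaution against washout. For expanded tissue, add 1% (w/w) EDTP to the deionized water used for both expansion and imaging.

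This dose barely changes the area of uncleared slices, but that may not carry over to cleared or expanded tissue. Confirm tissue size, refractive index and any expansion factor with EDTP present.

For GFP in these preparations, use EDTP by default. With other fluorophores, tissues or recipes, the benefit is unproven, so check first. Put neighboring slices in fresh medium with and without 1% EDTP. Image the same fields at fixed settings after one hour, and again after your planned run's full duration and light dose. Divide each final signal by its one-hour value, so that brightening is not mistaken for protection. If treated slices keep a larger fraction, use EDTP. If they do not, reduce light dose or imaging time, keeping EDTP only if it brightens enough to allow lower exposure.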